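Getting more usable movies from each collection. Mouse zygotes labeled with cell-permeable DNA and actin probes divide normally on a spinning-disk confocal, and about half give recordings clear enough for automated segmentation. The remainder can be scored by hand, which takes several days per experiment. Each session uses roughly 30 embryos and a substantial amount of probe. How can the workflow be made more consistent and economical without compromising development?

I would standardize loading and mounting first, since development is fine and uneven contrast is the likeliest obstacle to segmentation. Compare good and failed movies from an existing session. Embryos that are dim from the start suggest loading, a poor far side suggests depth or optics, and gradual deterioration suggests bleaching, probe loss or drift.

Make single-use probe aliquots, prepare one master mix, and load stage-matched embryos together for a fixed time, starting with two to three hours. Rinse them through a drop of that mix so that carryover does not dilute it. About 20 to 30 µL will hold all 30 embryos, but oil can absorb hydrophobic probes, so compare small drops against your current volume once. If they are dimmer, use a small, humidified well without oil and guard against evaporation.

If dimness is the problem and the zona is still on, try removing it briefly in acid Tyrode's and washing well before loading, which can strengthen SPY555-DNA and SPY620-Actin labeling in zygotes. The gain is uncertain and the embryos become fragile and sticky, so check brightness and cleavage against intact siblings, then reset exposures.

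Keep probe in the imaging medium, seat the embryos in microwells close to the glass, and use a water or silicone objective. Take one quick stack and film those that pass a fixed contrast threshold, recording exclusions by group in case brightness tracks the biology.

For the hand scoring, try denoising and then retraining Cellpose or ilastik on corrected frames that include your poor movies. Validate against your existing manual scores and review only flagged frames. This may save the most time, and it needs no extra embryos or light.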